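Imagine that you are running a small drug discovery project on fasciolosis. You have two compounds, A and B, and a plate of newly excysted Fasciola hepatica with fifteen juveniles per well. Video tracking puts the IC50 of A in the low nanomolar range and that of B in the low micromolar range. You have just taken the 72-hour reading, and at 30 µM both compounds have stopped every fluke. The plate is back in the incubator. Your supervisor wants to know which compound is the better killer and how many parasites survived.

Most of you will want to choose A and say that none survived. But your camera measured movement, and a paralysed fluke gives the same reading as a corpse. A juvenile can keep intact membranes and working enzymes through days of total stillness, even at around a thousand times the concentration that halves its movement. So A's potency tells you little about killing. B might kill while A only paralyses, and the videos would look just as they do now.

Fortunately, you still have the animals, so test them immediately. Wash them three times with phosphate-buffered saline at 37°C. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL, leave them in the dark at 37°C for 20 minutes, and photograph both fluorescence channels. Living cells convert the first dye into a green product and retain it. The second enters through damaged membranes and turns nuclei red.

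Look at your controls first. Solvent-treated flukes must be green, and a killing control must be red. A susceptible strain given 40 µM triclabendazole for 72 hours serves that purpose, so plan those wells from the start.

Now count green without red as viable and red without green as dead, keeping doubtful animals in a separate tally. Divide the viable count by the number examined and multiply by 100. Present this for each dose, with counts and replicates, apart from your motility results. That is the comparison your supervisor needs.

What if you cannot stain? Then say that both compounds inhibit motility, that no flukes moved, and that survival was not determined. The evidence for prolonged survival is narrow, so you cannot guess a percentage from other compounds.

Finally, call a still, green fluke "immobilised but viable at 72 hours". To learn whether it can recover, wash out the drug and continue culture. Paralysis may yet be useful in treatment, but the word "flukicidal" requires confirmed death.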